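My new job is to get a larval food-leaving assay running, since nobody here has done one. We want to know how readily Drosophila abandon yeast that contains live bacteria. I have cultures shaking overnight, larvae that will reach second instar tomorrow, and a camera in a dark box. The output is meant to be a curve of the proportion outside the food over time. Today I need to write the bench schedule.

Above all, I must let the contaminated yeast sit on nutrient agar before the larvae arrive. Half an hour on LB at room temperature works, though the minimum is unknown. Agarose looks like a cleaner background, but it can abolish escape from Erwinia carotovora Ecc15. The working explanation is that stationary cells need nutrients from the plate to become repellent, because yeast alone won't do it. That is an inference, but I can check the substrate effect with a parallel agarose set.

Tomorrow I will bring the cells to OD600 200 in PBS and blend 100 µL with 0.5 g of yeast, about 500 µL. That gives a nominal density of 200 × 100 ÷ 500 = 40. After resting each 100 µL patch, I'll introduce at least 40 rinsed larvae and score them in the dark through 2.5 hours.

My LB controls will be clean yeast plus matched doses of killed cells, harmless E. coli and live Ecc15. Only the last should empty. I'll schedule three independent sessions with three plates per condition.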